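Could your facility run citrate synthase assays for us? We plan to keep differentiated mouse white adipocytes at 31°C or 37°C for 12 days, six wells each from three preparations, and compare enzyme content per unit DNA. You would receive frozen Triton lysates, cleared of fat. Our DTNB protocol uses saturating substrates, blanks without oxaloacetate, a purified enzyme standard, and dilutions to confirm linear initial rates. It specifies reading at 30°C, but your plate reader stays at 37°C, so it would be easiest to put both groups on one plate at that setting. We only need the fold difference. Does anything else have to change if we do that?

By the time these samples reach the plate, the cells' temperature history survives mainly as the amount of enzyme in each tube. Triton has opened the mitochondria, freezing has ended any regulation by the living cell, and dilution has removed most of the influence of endogenous metabolites. Citrate synthase from a 31°C culture is the same mouse protein as that from a 37°C culture, so reading at 37°C gives neither group a home advantage.

When the reaction starts, both sets will run faster than they would at 30°C, by essentially the same factor, and that factor cancels in your ratio. Substrate affinity can shift a little with temperature, but saturating concentrations make this unimportant. The mammalian enzyme should also tolerate a few minutes at body temperature without difficulty.

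Faster turnover could exhaust substrate sooner in the most active wells and compress the difference between groups. However, your dilutions will be read at the same temperature, so they already identify the range in which initial rates are proportional to lysate. They would expose a lag while the plate warms, too. Background from acetyl-CoA hydrolysis and lysate thiols may rise, and could differ between groups, but that is what your blanks without oxaloacetate subtract. Oxaloacetate decomposes somewhat faster when warm, though little is lost over a short read with substrate in excess.

The cooler adipocytes may store a different amount of lipid or end up at a different cell number. Clearing the fat deals with the light scattering, and normalizing to DNA deals with cell number, neither being affected by our reader setting. The purified standard experiences the same conditions as the samples. Its absolute rate will exceed a value specified at 30°C, but you are not relying on that value for a fold difference.

Yes, we can run them, with both groups together on one plate at 37°C. Nothing else in your protocol needs to change.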